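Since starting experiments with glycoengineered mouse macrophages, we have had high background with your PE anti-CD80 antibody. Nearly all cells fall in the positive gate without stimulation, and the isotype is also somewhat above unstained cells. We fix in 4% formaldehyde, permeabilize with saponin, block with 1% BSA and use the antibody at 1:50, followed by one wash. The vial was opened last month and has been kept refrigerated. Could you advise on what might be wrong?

The likeliest cause is nonspecific staining from permeabilization, compounded by unblocked Fc receptors and limited washing. Some signal is probably real, since mouse macrophages often express CD80 at rest. Your storage sounds fine.

1. Stain live cells without saponin. CD80 is a surface marker, and permeabilization exposes intracellular binding sites. Stain for 20 to 30 minutes at 4 °C, include a fixable viability dye, and fix afterward if needed.
2. Block Fc receptors, which BSA does not do. Add anti-CD16/32 at about 1 µg per million cells for ten minutes, and leave it in during staining.
3. Reduce excess antibody. Titrate from 1:50 to 1:800 and wash two or three times. Match the isotype by concentration rather than dilution.
4. Check for real expression. If CD80 remains well above the isotype, compare untreated, vehicle and glycoengineered cells. An increase confined to the last group suggests activation by the treatment, so check those reagents for endotoxin. If your sugar carries adamantane, the tag itself may raise CD80, at least in RAW 264.7 cells. To check, treat cells with amantadine or the untagged sugar separately.

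The quickest test is to run your current and revised protocols side by side, including cells stimulated overnight with 100 ng/mL LPS. Use unstained controls for each treatment, since macrophage autofluorescence varies. Report median fluorescence, as percent positive says little when resting cells already express the marker.

If the result remains unclear, try a CD80-negative cell line. Should that stain too, please send us the plots and lot number.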